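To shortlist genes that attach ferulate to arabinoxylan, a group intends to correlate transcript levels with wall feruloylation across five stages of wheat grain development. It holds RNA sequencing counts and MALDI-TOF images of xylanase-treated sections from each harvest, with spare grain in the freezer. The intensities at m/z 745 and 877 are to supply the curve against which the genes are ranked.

Start from what the detector counts. Pentose plus acetyl weighs 174.053 Da and feruloyl weighs 176.047 Da, so an acetylated oligomer's M+2 isotope overlaps each target:

I(745) ≈ feruloylated signal + 0.1 × I(743).

The same holds for 877 and 875. In heavily acetylated young grain the second term can dominate, so the ranking could favour acetylation genes. Subtracting it leaves a small, uncertain difference. Therefore make that term zero: digest new sections with xylanase plus a ferulate-sparing acetylxylan esterase until 743 and 875 vanish. Rank genes against the resulting feruloylated-to-nonferuloylated ratios.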